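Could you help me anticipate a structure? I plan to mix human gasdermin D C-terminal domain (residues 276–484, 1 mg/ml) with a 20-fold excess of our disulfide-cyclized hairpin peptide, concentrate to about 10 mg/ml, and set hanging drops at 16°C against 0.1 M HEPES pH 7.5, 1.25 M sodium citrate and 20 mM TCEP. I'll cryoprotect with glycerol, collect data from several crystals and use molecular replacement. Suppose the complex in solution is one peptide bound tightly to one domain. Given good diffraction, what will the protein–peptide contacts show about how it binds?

Let's follow the peptide into the drop. At 1 mg/ml, our roughly 23 kDa domain is about 45 µM, so the peptide starts near 0.9 mM. Much of the free peptide will probably pass through the concentrator, leaving roughly 1–2 mM in total. Assuming we mix equal volumes with reservoir, we then have under 1 mM disulfide facing 10 mM TCEP, and both concentrate as the drop equilibrates.

TCEP reduces accessible disulfides within minutes at pH 7.5, essentially irreversibly, and our crystals will take days. Could binding protect the ring? It would have to bury the disulfide and keep it buried almost continuously, yet even tight complexes usually breathe and exchange on that timescale. We should expect most of the peptide to open. It might still fold as a hairpin against the protein, but it could also fray, dissociate or extend and pair with a neighbouring strand.

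Next we draw the symmetry mates. A small peptide has much of its surface exposed, so in a crystal it can easily touch two or more domains, with packing contacts comparable in area to the real interface. An opened peptide in concentrated citrate has even more freedom to do so. Collecting several crystals of the same form only repeats that packing, and molecular replacement cannot tell us which contact exists in solution.

So, if we see peptide density, it will most likely belong to the reduced peptide, quite possibly contacting several domains, and we cannot assume it shows how the cyclic peptide binds. Native contacts may survive, but good diffraction won't identify them. We should omit TCEP, remove any carried over from purification, or use a non-reducible cyclic analogue that still binds. We can then confirm the ring by mass spectrometry of dissolved crystals and sulfur–sulfur density in low-dose data, and mutate each candidate interface to find which one carries the 1:1 binding in solution.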